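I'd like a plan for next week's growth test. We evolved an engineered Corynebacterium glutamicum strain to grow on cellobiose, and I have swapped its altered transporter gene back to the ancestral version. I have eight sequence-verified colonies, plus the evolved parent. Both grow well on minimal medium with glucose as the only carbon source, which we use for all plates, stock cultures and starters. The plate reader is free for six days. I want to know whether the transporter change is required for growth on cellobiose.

Grow each colony separately in your usual glucose starter, alongside the evolved parent. A starter needs redesigning when it contains the test substrate, because new mutants able to use that substrate can multiply before the assay and disguise a real requirement. Yours contains no cellobiose, so go ahead.

Wash three times in carbon-free medium and inoculate cellobiose medium at OD600 0.01, including glucose wells to confirm viability. Plot each culture for at least five days, and sequence the gene from any revertant that grows. Viable but flat revertants beside a growing parent support a requirement.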